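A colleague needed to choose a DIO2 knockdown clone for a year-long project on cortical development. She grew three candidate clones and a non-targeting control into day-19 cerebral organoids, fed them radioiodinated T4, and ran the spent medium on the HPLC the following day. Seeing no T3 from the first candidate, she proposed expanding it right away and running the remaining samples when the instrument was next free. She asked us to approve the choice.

The choice cannot rest on this readout, because the control may look just as empty. Organoids of this age are mainly precursors and can contain active deiodinase-2 (D2) without releasing measurable T3. Retention inside the cells is one untested explanation, and breakdown by deiodinase-3 is another possibility. A failed knockdown could therefore pass as a complete one.

She should rank the clones using broken cells. Harvest several pools per batch at exactly the same age, sonicate them on ice, and set some aside for protein measurement. As a starting recipe, each 200 µL reaction gets 50–100 µg protein, 20 mM dithiothreitol, 1–2 nM T4, and about 100,000 cpm of outer-ring-labeled T4. It also needs 10 nM unlabeled T3 to divert deiodinase-3 from the labeled product. Allow 1–3 hours at 37°C, add 400 µL cold methanol, spin, and chromatograph the diluted extract.

Activity is twice the T3 share of counts above tissue-free blanks, times pmol T4, per mg protein per hour. Only when the control shows clear activity does a low value support a knockdown.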